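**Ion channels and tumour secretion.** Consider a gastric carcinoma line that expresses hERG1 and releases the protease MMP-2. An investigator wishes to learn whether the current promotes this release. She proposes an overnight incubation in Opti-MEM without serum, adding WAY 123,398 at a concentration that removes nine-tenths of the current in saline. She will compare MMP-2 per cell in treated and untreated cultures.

A percentage of block belongs to the conditions in which it was measured. For hERG1 expressed in HEK cells, this saline dose becomes much less effective after just 15 minutes in warm Opti-MEM, for reasons that remain unexplained. Unaltered protease release could thus simply reflect an unblocked channel.

The investigator should first test her solutions under voltage clamp. Her intended dose and a higher one are each prepared fresh in saline, in medium warmed to 37°C for 15 minutes, and in medium cultured overnight with cells. Fractional block is one minus the ratio of current with drug to current in the corresponding drug-free solution. A useful higher dose is 40 μM, which retains strong block for 24 hours.

Where block falls, release is measured over doses extending to one that remains effective. Because high doses also inhibit EAG channels, controls include an EAG-positive, hERG1-negative line at the highest dose, a second blocker, cell counts and another secreted product. She should select her doses from the incubated samples, and draw no negative conclusion without demonstrated block.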